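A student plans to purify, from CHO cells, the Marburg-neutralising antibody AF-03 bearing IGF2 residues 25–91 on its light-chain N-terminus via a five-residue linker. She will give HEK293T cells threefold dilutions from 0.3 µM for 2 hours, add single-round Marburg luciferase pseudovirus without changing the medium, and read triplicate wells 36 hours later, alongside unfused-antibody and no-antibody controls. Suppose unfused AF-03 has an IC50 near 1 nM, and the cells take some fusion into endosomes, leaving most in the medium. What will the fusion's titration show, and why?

I'll start with where the antibody is when the pseudovirus arrives. Residues 25–91 correspond to mature IGF2, which binds the cation-independent mannose-6-phosphate receptor and carries some fusion into endosomes. Most stays in the medium, though, and she doesn't change it. Incoming particles therefore meet nearly the full dose, apart from dilution by the inoculum, which the unfused control shares. The fusion can bind glycoprotein before entry, just as ordinary AF-03 does.

My main question is whether the tag obstructs that binding. The light-chain N-terminus lies near the antigen-binding loops, and five residues is a short tether. However, the terminus sits at the edge of the binding surface, IGF2 is only about 7.5 kDa, and antibodies commonly tolerate fusions there. A few-fold loss of affinity is possible and would move the curve by about one dilution step. Her top dose is 300 times the parental IC50, so losing the titration would take a penalty of a hundredfold or more, which nothing here suggests. A side-by-side glycoprotein binding assay would help interpret any small shift.

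I also wonder whether IGF2 signalling could alter luciferase output through cell growth. In HEK293T cells already growing in serum, I would expect a small effect beside the large fall caused by neutralisation.

So I expect a normal sigmoidal, dose-dependent fall in luciferase, broadly like that of unfused AF-03, with strong inhibition at 0.3 µM and an IC50 of roughly 1 nM to a few nanomolar. The midpoint lies about five dilution steps down, so nine or ten concentrations would cover the curve. Fusion remaining in the medium is enough to explain this result. The endosomal pool might contribute, but this titration cannot show that it does. That would require washing the cells before adding pseudovirus and comparing both antibodies again.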